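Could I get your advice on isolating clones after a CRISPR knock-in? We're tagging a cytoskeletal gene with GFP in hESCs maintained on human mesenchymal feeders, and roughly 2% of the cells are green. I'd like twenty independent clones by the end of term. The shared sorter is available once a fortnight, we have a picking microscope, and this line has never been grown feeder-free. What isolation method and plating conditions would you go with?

I'd bulk sort the green cells, plate them sparsely on your usual feeders, and pick colonies by hand. At 2%, picking alone means screening about a thousand colonies for twenty positives, and going feeder-free now would cost you weeks.

- Book two consecutive slots, the first at least a week after editing so transient expression has faded. Freeze some unsorted pool and plate fresh feeders the day before.
- Give 10 µM Y-27632 for an hour, dissociate with Accutase and strain. Use a 100 µm nozzle at low pressure, a viability dye and parental cells on feeders to set gates. Mesenchymal feeders autofluoresce, so TRA-1-60 staining helps if the tag is dim.
- Seed 1,000, 3,000 and 10,000 cells per 10 cm dish, since only a few percent may form colonies. Plate the remainder densely as an enriched backup.
- Use your normal medium, half feeder-conditioned, with Y-27632 or CloneR2. Leave the dishes for 48 hours, then feed daily, withdrawing the supplement by day four.
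- If you use serum replacement medium, try omitting bFGF throughout cloning. Mesenchymal feeders can support hESCs without it, and even 4 ng/mL can cut single-cell colony formation by half or more. The benefit is uncertain alongside Y-27632, so plate parental cells with and without bFGF while awaiting the sorter, and use whichever gives more undifferentiated colonies.
- Mark isolated colonies early so you can reject any that merge. Around days 10 to 14, pick 60 to 80 uniformly green ones with the expected cytoskeletal pattern, then split each for freezing and genotyping.

Sequence both junctions and the untagged allele, check for extra donor copies, and karyotype the keepers. Your human feeders contribute a wild-type PCR band that can make homozygous clones look heterozygous, so passage the genotyping replicate on Matrigel to clear them. Keep separate transfections apart throughout, because colonies from one pool may be siblings.

If you need stronger evidence of single-cell origin, sort directly into five to ten 96-well feeder plates, accepting a less predictable yield. If survival is poor, use the second slot to retry with the enriched backup, or enrich by picking green patches and subcloning them. Allow eight to ten weeks to reach frozen, genotyped clones.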